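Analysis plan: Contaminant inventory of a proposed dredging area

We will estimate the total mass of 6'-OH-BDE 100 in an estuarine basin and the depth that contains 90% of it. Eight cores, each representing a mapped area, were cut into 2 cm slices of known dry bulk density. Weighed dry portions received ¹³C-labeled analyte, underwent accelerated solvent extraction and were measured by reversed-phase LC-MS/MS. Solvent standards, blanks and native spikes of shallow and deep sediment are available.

The inventory depends on counting two peaks in every slice. Native and labeled 6'-OH-BDE 100 both form an unidentified OH-pentaBDE with slightly shorter retention, and the extraction enhances its formation. Parent-only ratios hold only if both convert equally and enough parent survives. Otherwise, biased values and false nondetects would distort both mass and depth.

1. We will compare extracted spikes with solvent standards to establish the product's offset and estimate the fraction converted, for which no established value exists.
2. We will set a window spanning both peaks, allowing for matrix shifts, and locate the pair from each injection's labeled channel.
3. Native peaks must coelute with their labeled counterparts and show the confirmation transition. Others will be excluded as possible isomers. The product position will always be examined, and detections resting on it alone will be flagged.
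4. For standards, blanks and slices, we will calculate R = (native parent area + native product area)/(labeled parent area + labeled product area).
5. Standards will be fitted to R = a × (native/labeled concentration ratio) + b. Each concentration is then C = [(R − b)/a] × M/W, with M in ng of label and W in dry grams.
6. Similar response of parent and product is an unverified assumption. We will also compare the product's share between channels, investigating mismatches for unequal conversion, standard impurity or coelution.
7. Label and native spike recoveries will use summed areas. Well over half the label may be lost, and corrected concentrations may still be nearly twofold low, so recoveries will accompany the inventory.
8. Each slice's mass in ng will be C × dry bulk density (g/cm³) × 2 cm × represented area (cm²). We will total these across cores and accumulate them downward to find the 90% depth.
9. We will repeat the calculation without flagged detections and note whether recovery differs with depth, since either could move that boundary.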